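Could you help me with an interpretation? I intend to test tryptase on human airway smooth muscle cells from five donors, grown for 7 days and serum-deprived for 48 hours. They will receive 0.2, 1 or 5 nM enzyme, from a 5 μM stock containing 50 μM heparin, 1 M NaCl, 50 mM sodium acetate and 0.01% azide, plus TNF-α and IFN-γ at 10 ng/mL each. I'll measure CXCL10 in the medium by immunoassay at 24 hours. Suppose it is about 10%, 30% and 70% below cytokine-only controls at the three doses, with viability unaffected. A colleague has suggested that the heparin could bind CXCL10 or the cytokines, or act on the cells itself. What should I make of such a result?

The stock is diluted at least 1,000-fold, so the top dose adds only 1 mM NaCl, 50 µM acetate and about 1.5 µM azide, all negligible. Heparin reaches 2, 10 and 50 nM, or roughly 0.03, 0.15 and 0.75 µg/mL assuming 15 kDa chains. Because it rises with tryptase, dose dependence alone cannot separate them.

Heparin does bind CXCL10, but the complex remains soluble and generally detectable, and displacement from cell surfaces would tend to raise the reading. Interference with IFN-γ is more credible, since binding is tight and heparin is in molar excess. However, substantial inhibition of cytokine responses, like direct effects on smooth muscle, generally takes several to hundreds of µg/mL. Here it would have to remove 30% at roughly 0.15 µg/mL, with some already bound to tryptase. A modest contribution at the top dose is plausible, but the whole curve is unlikely to arise that way.

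The likeliest reading is that tryptase lowers immunoreactive CXCL10 dose-dependently. This need not mean reduced secretion, because the enzyme could cleave released CXCL10 or the stimulating cytokines. A heparin-matched vehicle would measure any contribution from heparin, leupeptin would confirm dependence on catalysis, and incubating CXCL10 with tryptase without cells would test direct cleavage.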